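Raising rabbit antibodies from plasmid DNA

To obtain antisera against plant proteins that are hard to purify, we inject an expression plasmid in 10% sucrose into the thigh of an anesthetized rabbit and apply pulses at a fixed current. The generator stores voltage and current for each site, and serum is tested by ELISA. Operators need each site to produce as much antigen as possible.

1. Measure conductance, G = I/V, in uninjected muscle with the treatment electrodes and settings. A saline-injected site is unsuitable as a reference because saline increases conductance.
2. Ready the generator and electrodes before injecting. Allow around double the baseline voltage, since sucrose makes the current harder to drive.
3. **Pulse each site the moment its injection ends, with the electrodes centered in the bolus.** This matters most. Letting the DNA spread sounds helpful, but the stronger field lasts only while conductance is depressed. In mice, that depression shrinks by some 40% in one minute and is over by five, even after a large dose. A minute of waiting can sacrifice about half the expression.
4. Log the interval and keep it uniform, so that sites receive comparable fields.
5. Estimate the relative field as G_baseline/G_pulse. A value no greater than one suggests lateness, poor placement or a leak.
6. When establishing the procedure, measure conductance and reporter expression in separate muscles pulsed after zero, one and five minutes. The mouse evidence is slim, and rabbit muscle may recover at another rate.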